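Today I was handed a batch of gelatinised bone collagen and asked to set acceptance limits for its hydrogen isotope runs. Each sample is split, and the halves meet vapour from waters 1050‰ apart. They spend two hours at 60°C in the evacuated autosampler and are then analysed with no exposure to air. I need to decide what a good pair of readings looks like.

My limits have to suit online equilibration, which means about 6% exchangeable hydrogen. I will centre them on 0.06 × 1050 = 63‰, provisionally allowing 50–105‰ to cover roughly 5–10%.

If I started from 17–25%, even with an allowance for mild treatment, I could reject sound runs. That range is largely an offline result and may partly reflect re-adsorbed water. Experience elsewhere is mixed, though. Before fixing the limits, I will estimate our actual fraction as separation divided by water gap, using runs whose standards pass.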